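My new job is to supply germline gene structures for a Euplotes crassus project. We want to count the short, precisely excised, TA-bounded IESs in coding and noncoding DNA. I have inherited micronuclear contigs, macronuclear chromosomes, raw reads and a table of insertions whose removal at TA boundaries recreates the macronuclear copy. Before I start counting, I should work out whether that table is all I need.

The table assumes that each alignment gap holds one element. If two IESs flank a tiny retained spacer, the aligner will merge them. Cutting at the outermost TAs then takes away the spacer and a TA that should stay, and both usually vanish from my counts.

So I need the insertions that failed. I will also map the micronuclear reads to the chromosomes and find internal positions with excess alignment ends, without requiring TA. Any such position missing from the table gets its failed insertion back, or a local assembly.

At each candidate, I will look for two nearby somatic TAs and search the germline segment for the same TAs and spacer. I will try spacers from one base up to the spacing my aligner resolves reliably. Both resulting pieces must be TA-bounded, sum to the net insertion length and leave the exact macronuclear sequence. Their minimum size should come from my confident Euplotes calls.

I do not know how common pairs are in this species, and chance matches are easy in AT-rich DNA. I will require spanning reads, flag ambiguous splits and sequence a few amplicons from fresh DNA.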